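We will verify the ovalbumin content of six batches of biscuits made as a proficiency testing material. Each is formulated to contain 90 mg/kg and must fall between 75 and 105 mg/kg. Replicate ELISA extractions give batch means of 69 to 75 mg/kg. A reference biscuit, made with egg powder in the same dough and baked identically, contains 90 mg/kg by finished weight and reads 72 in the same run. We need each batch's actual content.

The usual approach divides each reading by the recovery of one matrix-matched reference, and its flaw is that recovery can depend on concentration. In baked food, a reference near 100 mg/kg may return about 80% while a sample at a few mg/kg returns only about half that proportion. Correcting a trace result then understates it roughly twofold, and references baked at levels around the decision limit are needed.

That mismatch is absent here. The reference contains 90 mg/kg, the level being judged, and all six batches read within about 4% of it. Recovery has therefore been measured where it will be applied, and we will use the single factor.

1. We will calculate recovery as 72/90, or 0.80.
2. We will divide each batch mean by 0.80, giving about 86 to 94 mg/kg.
3. We will combine the uncertainties of the sample and reference, and accept each batch whose uncertainty interval lies within 75 to 105 mg/kg.

No additional reference levels are required for this decision.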